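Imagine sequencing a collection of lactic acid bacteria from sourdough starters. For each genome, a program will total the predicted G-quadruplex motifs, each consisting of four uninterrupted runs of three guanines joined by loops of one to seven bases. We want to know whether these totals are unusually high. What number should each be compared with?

A genome's count is approximately the sum of its windows' counts. Motif probability depends nonlinearly on guanine content, so average composition need not predict that sum. Hence estimate two expectations, averaging dinucleotide-preserving shuffles of whole contigs and of 1-kb windows, and test each by one-sided Poisson with Benjamini–Hochberg correction. In oral bacteria, about four in five genome-wide calls fail locally, so check for that here. Whether diffuse background or repeats and clusters are responsible remains open, so failure doesn't demonstrate chance origin. Report both results and flag recurring motifs.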